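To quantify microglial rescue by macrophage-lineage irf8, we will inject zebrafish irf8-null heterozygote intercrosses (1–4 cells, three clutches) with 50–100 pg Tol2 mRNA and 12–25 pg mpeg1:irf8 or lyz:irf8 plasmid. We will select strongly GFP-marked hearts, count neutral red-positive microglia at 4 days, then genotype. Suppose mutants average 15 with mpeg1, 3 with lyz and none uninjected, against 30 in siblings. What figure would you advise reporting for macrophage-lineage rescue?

Let's put the four numbers on the board: zero for uninjected mutants, 3 with lyz, 15 with mpeg1 and 30 for siblings. The deficit is 30 cells, and the macrophage construct restores 15 of them.

Could any irf8 plasmid do that, through leaky expression or the injection itself? We have a good comparison, because the lyz embryos receive the same coding sequence, transposase, dose range and heart selection. If those shared factors explained the rescue, we would expect something near 15 there too. We get 3, so even if we attribute all of those to nonspecific effects, they account for only about a fifth of the mpeg1 result. They could also reflect real lyz activity in early myeloid cells, so we shouldn't automatically subtract them as a blank.

Next we consider mosaicism. A bright heart shows that delivery worked, but it doesn't guarantee that every macrophage precursor carries the construct. That can readily make rescue incomplete, so our figure describes these selected, transiently injected larvae. It doesn't set a ceiling on rescue or imply that the missing half needs irf8 in another tissue.

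We should report about 50% rescue, meaning 15 neutral red-positive microglia per mutant against 30 in siblings at 4 days. Alongside it we give 10% for lyz:irf8 and zero for uninjected mutants. Together these support substantial, partial rescue by macrophage-lineage irf8.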